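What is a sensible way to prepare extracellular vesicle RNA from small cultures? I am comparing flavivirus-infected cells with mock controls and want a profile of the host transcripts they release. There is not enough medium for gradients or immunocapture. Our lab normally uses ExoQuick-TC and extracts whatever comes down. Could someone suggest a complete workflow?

Digest the virion RNA before you precipitate. Otherwise virions join your pellet, consume reads and may contribute host RNA that no software filter can recognise. Flavivirus particles are less heat-stable than vesicles, so **use heat with RNase already in the tube**. The enzyme alone cannot reach packaged genomes, and heat alone leaves residual viral RNA despite eliminating detectable infectivity.

1. Clear debris by centrifuging for 1 hour at 5,000 × g and 4°C.
2. Bring the supernatant to 1 U/mL RNase A. Avoid detergent, which would open vesicles too.
3. Hold it at 56°C for 1 hour.
4. Pellet denatured serum protein for 15 minutes at 3,000 × g and 4°C, and save the liquid.
5. Precipitate that liquid with ExoQuick-TC according to the kit instructions.
6. Remove all the supernatant and lyse directly in a strong denaturant, so leftover RNase cannot destroy the cargo.

Put every mock through all six steps, or handling differences will look like responses to infection.

Run a pilot with no treatment, heat only, and heat plus enzyme. Assay each pellet for plaques and by viral RT-PCR. You want two positive results without treatment and two negative results with the combination. Keep your usual containment until you have confirmed inactivation.

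Also look for intact particles around 100 nm by electron microscopy, blot for CD9, CD63 and Hsp70, and apply an RNA-selective dye. Compare a few host RNAs by RT-qPCR in treated and untreated mocks, remembering that some decline may be external RNA being digested.

These checks matter because the evidence is limited to West Nile virus, and selective cargo loss remains possible. Other flaviviruses and higher titres need validation. You will obtain mixed vesicles whose proteins may be inactive, and you cannot infer whether untreated vesicles carry viral RNA. Do not assume this transfers to heat-stable or non-enveloped viruses.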